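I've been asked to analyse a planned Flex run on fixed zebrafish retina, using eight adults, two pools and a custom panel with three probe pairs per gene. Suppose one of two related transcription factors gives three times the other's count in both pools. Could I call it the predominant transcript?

I'd be comparing two molecules through different sets of binding sequences. A site that responds poorly does so every time, so agreement between replicates cannot expose it. I remember this from copy-number PCR, where a variant beneath a primer hides one gene copy and every repeat returns the same wrong integer.

My equivalent of the hidden copy would be a nearly silent probe. Three good probes against one could produce the whole threefold gap at equal abundance, and I'd have invented a predominant factor.

In human Flex data, a single probe can deliver almost all of a gene's counts, exceeding its companions more than a hundredfold. The explanation is untested, and for our fish panel this is only a suspicion. I'll settle it by calculating all six probe means across real cells, with zeros included and pools combined. If any fall below 20% of their gene's best, I'll try excluding them and averaging the rest. That won't give absolute abundance, but if the gap closes, I won't claim predominance.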